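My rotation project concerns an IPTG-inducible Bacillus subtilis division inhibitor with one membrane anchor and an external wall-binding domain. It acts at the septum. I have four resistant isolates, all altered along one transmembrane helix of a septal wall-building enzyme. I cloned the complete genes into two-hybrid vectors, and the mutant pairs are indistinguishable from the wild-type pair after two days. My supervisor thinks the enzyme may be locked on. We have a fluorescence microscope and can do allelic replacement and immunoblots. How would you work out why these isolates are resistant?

Find out first whether the inhibitor still reaches the septum. Substitutions in one helix can eliminate recruitment without visibly altering a full-length two-hybrid result. The evidence for this is narrow and the cause is unknown, so test your own strains, giving priority to the first three steps.

1. Rebuild each allele at the native locus, since leftover wild-type enzyme could recruit the inhibitor. Image fluorescent inhibitor with an independent division marker, and calculate the fraction of marked rings containing inhibitor. Intact rings with diffuse inhibitor indicate failed recruitment if blots show intact, similarly abundant fusion. If it degrades rapidly, delete the responsible protease in every strain compared.

2. Identify the targeting segment through truncations and swaps with a protein of similar topology. Score localization and growth inhibition separately, and choose by localization. The anchor might localize faintly while inhibiting nothing, and wall-binding mutants might localize yet be harmless. If no stable segment localizes alone, skip the segment assays.

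3. Run the two-hybrid again with that segment against wild-type enzyme and all four variants. Spot the complete inhibitor alongside, because the segment may expose a loss that it misses.

4. Co-immunoprecipitate segment and enzyme from Bacillus. Normalize recovery to wild type across biological replicates. Split fluorescent protein complementation can also show where they meet.

5. Test specificity. Depleting the enzyme should remove inhibitor localization, whereas depleting another member of its complex should not. Changing the inhibitor's side of the proposed interface should remove both localization and inhibition. A predicted structure is only supporting evidence.

6. Measure cell lengths without inhibitor. Hyperactive division mutants are typically short, and resistance alone does not show that an enzyme is locked on.

If localization is lost, segment binding falls and length is normal, report resistance through impaired recruitment. If recruitment survives or the cells are short, follow up activation or tolerance. These experiments will not give affinities or explain how recruited inhibitor stops the enzyme.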